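A plant scientist might assume that a frozen leaf's longest-wavelength fluorescence belongs to photosystem I, one of its two light-driven complexes. Yet photosystem II emits there too, exaggerating the apparent flow of energy between them.

Chemists examining fecal extracts by NMR face something similar. Sharp metabolite peaks can sit on a broad, variable background, and measuring their areas counts both. In each case, a bystander in the sample alters the number assigned to the target.

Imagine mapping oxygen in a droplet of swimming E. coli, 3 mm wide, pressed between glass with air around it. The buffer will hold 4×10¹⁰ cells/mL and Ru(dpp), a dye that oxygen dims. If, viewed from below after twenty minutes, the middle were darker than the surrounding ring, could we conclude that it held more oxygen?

Only if nothing else could darken it. The bystanders here are bacteria, which scatter light where the earlier examples added signal. Oxygen lasts for roughly the outer 400 µm. Deeper in, cells stop swimming and collect on the floor, veiling the dye. The most depleted region thus appears replenished, although glass admits no oxygen.

Leaf and NMR backgrounds can be estimated and removed, but this loss has no established correction, and well-mixed standards don't reproduce it. Find the dense core in a bright-field picture accompanying every frame, and confirm that its cells are motionless. Mark it as anoxic by inference, and translate brightness into oxygen only where the bacteria still swim.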